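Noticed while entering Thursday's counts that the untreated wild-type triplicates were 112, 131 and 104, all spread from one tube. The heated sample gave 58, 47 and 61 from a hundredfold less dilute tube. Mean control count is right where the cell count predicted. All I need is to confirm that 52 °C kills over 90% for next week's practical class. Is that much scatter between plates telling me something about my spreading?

No, that scatter is what you'd expect from good spreading. Colony counts vary by chance, with a standard deviation of about the square root of the mean. Your controls average 116, so you'd expect about 11 and you got 14. The heated plates average 55, so you'd expect about 7 and you got 7. With only three plates each, both are entirely consistent with ordinary sampling noise.

You also have your answer for the class. Assuming equal plated volumes, survival is 55 divided by 116, divided by another 100 for the dilution difference, or about 0.5%. That is roughly 99.5% killing, with survival some twentyfold below your 10% limit, so there is no need to repeat it.

Keep Thursday's exposure time, sample volume, tube type and culture age for the practical. Have the students use a water bath that is already at 52 °C and plate one dilution either side of yours, so that groups who heat a little more or less still get a countable plate.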